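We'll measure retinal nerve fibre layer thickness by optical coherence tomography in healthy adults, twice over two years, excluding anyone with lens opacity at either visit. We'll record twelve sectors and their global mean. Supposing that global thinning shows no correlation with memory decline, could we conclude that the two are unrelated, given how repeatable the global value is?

Cataract is the first thing most readers will raise, but your exclusions cover it.

You're relying on the steadiness of an average to vouch for its ability to order people. Yet merging locations flattens their real, separate changes along with their errors, so it may order people little better.

If sectors thin partly independently, your global slopes could still be mostly noise. That would weaken the correlation, and you could dismiss a real relationship.

In brain MRI of healthy adults, these losses about balance, making change in mean cortical thickness roughly as reliable as in a typical region. I only suspect this for the retina, so check. For each sector and the mean, estimate slope variance, S, from at least four visits over more than four years, and error variance, E, from repeats on different days. Calculate S/(S + E/2) using several cohorts, since one ranking may not travel. Treat a null as informative only if reliability is consistently adequate and the confidence interval is narrow.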